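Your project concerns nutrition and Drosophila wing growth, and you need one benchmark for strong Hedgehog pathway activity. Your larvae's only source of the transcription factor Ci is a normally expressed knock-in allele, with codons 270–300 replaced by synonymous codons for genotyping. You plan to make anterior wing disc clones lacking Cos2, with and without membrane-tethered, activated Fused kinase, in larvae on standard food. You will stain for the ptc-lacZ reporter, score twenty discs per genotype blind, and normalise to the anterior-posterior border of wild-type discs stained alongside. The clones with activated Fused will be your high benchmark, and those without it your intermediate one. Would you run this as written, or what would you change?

Everything we measure passes through Ci, so the knock-in deserves the first look. Had residues 270–300 been deleted or substituted, we would worry about disturbing regulation by Suppressor of Fused, which could raise the intermediate signal and compress the difference. But synonymous codons leave the protein sequence intact. They could in principle affect splicing or translation, yet the allele is normally expressed, so we have no real reason to expect altered behaviour.

Removing Cos2 does more than one thing. It blocks Ci processing and releases cytoplasmic tethering, but it also removes the scaffold through which endogenous Fused is normally activated. That leaves abundant full-length Ci still restrained by Suppressor of Fused, which is why we expect an intermediate response. Could losing the scaffold defeat our added kinase too? Supplying it already activated and membrane-tethered should bypass that upstream requirement, allowing it to relieve the remaining inhibition. We need strong activity from these clones, and they can provide that without being the absolute maximum.

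The reporter carries stable beta-galactosidase, so it integrates activity over time, which suits a steady benchmark. The clones will also induce endogenous Patched, but both manipulations act downstream of it, so that feedback should do little to damp them. Anterior clones are the right place to look, since posterior cells do not express Ci.

Food might matter given our wider project, but both genotypes eat the same standard diet, and we are only defining a reference here. Wild-type borders stained alongside give us a scale that the clones cannot distort, and twenty discs scored blind should comfortably resolve a difference of this kind.

We should run it as written. We can be fairly confident that Cos2-deficient clones with activated Fused will provide the high benchmark, and those without it the intermediate one.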